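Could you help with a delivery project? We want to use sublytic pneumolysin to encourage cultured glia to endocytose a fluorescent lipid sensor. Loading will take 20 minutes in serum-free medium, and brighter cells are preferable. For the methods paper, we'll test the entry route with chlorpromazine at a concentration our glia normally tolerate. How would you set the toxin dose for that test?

Your route test adds a second membrane stress to a procedure that already relies on one. Insults that cells withstand singly can breach them jointly, and a probe may then get in by other means. If you optimise for brightness, sensor entering injured cells might conceal the drug's effect, and your paper could exclude the route that normally does the loading.

Although the reason is unsettled, chlorpromazine suppresses pneumolysin-induced endocytosis in glia at low toxin doses, while at higher ones it worsens cytotoxicity and no longer suppresses uptake. Set the dose using the mixture, therefore. Titrate well down from the sublytic limit, with vehicle, each agent alone and both together, scoring propidium iodide entry during loading. Pick a dose that still boosts uptake, leaves under about 5% of cells permeable, and shows no added injury from chlorpromazine, even if the cells are dimmer.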